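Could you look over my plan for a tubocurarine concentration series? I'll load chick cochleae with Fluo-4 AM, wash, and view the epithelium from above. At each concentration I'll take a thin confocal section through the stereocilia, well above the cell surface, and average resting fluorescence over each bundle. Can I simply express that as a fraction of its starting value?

Yes. Region choice becomes a concern when you measure the cell body, where the punctate upper zone seems to stay bright after tip links break, at least in individual examples. There you would default to the lower soma. Your section contains only stereocilia, so those puncta never enter the average, and bundle fluorescence does fall with channel block.

Keep the gain fixed and the bundles unsaturated, subtract background, and divide each reading by its predrug value. Run a time-matched sham to account for fading. Go ahead with whole-bundle averages.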